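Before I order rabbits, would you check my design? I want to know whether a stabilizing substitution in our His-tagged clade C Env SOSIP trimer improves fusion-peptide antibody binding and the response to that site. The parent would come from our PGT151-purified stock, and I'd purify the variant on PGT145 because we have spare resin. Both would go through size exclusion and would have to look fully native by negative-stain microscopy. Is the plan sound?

No, because the substitution and the column change together. The antibody used to purify an Env trimer can shift binding at remote epitopes, even in material that passes microscopy. In CZA97.012 SOSIP.664, PGT145 purification gives lower fusion-peptide antibody binding than PGT151 purification. Your strain may behave differently, so the column could either mimic or conceal an improvement.

The essential repair is to purify parent and variant with the same column antibody.

If you want that to be PGT145, test the switch first:

1. Divide a small parent harvest between PGT145 and PGT151, matching elution and size exclusion.
2. Load the products equally in a replicated His-capture ELISA.
3. Titrate your fusion-peptide antibodies, any others the study relies on, and both column antibodies.
4. Verify differences on a second harvest and by surface plasmon resonance.

Matching curves leave you free to choose on yield and cost. Otherwise, take the column that better preserves the fusion-peptide epitope. Order the rabbits once both immunogens have been made that way.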